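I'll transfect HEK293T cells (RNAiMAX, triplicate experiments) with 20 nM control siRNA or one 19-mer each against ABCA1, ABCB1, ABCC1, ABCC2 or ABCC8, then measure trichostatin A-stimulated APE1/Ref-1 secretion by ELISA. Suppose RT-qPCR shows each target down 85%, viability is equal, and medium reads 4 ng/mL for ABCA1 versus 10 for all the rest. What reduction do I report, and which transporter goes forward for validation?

The drop is from 10 to 4 ng/mL, so I need to decide whether it belongs to ABCA1. Could that siRNA also be silencing one of the related transporters? Measuring only each intended target would not show this directly. But each of the other four has been knocked down by 85% with its own siRNA, and secretion stayed at 10 ng/mL. Cross-silencing would have to be deeper than those deliberate knockdowns, or hit several redundant transporters together, to explain the result. That is unlikely for a single 19-mer, given how much these genes differ in nucleotide sequence.

I also have to consider an unrelated off-target effect, since one siRNA can repress other transcripts through its seed sequence at 20 nM. Equal viability argues against cell loss, and the four inactive siRNAs argue against a general transfection effect, but neither excludes a sequence-specific one. That is an ordinary limit of a first screen, and it shapes the validation without changing which candidate I choose.

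I would report a 60% reduction in medium APE1/Ref-1 under trichostatin A stimulation, relative to control siRNA, and take ABCA1 forward. I would not scale that figure for the 85% knockdown, or call it 60% of the induced component without an unstimulated baseline. The other four showed no effect at the knockdown achieved. For validation, I would use independent ABCA1 siRNAs and an siRNA-resistant rescue, confirming that ABCA1 protein falls while cellular APE1/Ref-1 stays unchanged.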